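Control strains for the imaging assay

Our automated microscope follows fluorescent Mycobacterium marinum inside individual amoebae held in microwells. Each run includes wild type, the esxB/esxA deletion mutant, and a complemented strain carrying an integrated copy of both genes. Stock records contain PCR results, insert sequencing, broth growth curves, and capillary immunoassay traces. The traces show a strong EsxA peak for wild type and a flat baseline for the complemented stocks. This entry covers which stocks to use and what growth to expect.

1. Keep stocks with correct integration, an unmutated insert, a deleted native locus, and normal broth growth, even without a peak. Intracellular growth appears to need very little EsxA, and a capillary instrument has a detection limit just as a blot does.
2. Set camera exposure for roughly wild-type growth. Expecting mutant-like growth could miss nearly the whole difference between the controls and saturate your late images.
3. Choose two or three stocks beforehand and report them all, so the outcome cannot steer selection.
4. Image them beside both controls for about 72 hours at 25°C in at least three independent runs. Start with similar loads and divide by initial fluorescence, so uptake is not mistaken for growth.
5. Calculate (complement − mutant)/(wild type − mutant) from fold changes at a preset time. Accept values reproducibly approaching one. This test matters because evidence for rescue without detectable EsxA is limited, and some stocks may fail.
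6. Report expression separately, using diluted wild-type lysate to show how much protein a flat trace could hide.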